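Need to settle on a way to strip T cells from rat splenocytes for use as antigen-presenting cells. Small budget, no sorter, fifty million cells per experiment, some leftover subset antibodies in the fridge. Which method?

I'd use magnetic depletion with a mouse anti-rat T cell receptor antibody (clone R73) and anti-mouse IgG beads. Buy that one antibody if your leftovers are anti-CD4 and anti-CD8, because rat CD4 is also on macrophages, many dendritic cells and most marginal zone B cells, so anti-CD4 would probably remove presenting cells you want to keep. Choose beads that don't cross-react with rat immunoglobulin, or you'll lose B cells too.

1. Lyse the red cells and resuspend 50 million splenocytes in 1 mL of cold PBS with 0.5% BSA and 2 mM EDTA.
2. Add 5 to 10 µg of antibody, leave for 20 minutes on ice, and wash twice.
3. Add about four Dynabead-type beads per T cell, assuming 20 million T cells, and rotate for 30 minutes at 4°C.
4. Place on the magnet for two minutes and keep the unbound cells, expecting roughly 20 to 25 million.
5. Stain for CD3 and repeat with fresh beads if more than 2 to 3% are positive.

If beads cost too much, pan the antibody-coated cells on dishes coated with 10 µg/mL rat-adsorbed anti-mouse IgG, accepting lower purity and some macrophage loss. If you only need to stop the T cells dividing, skip depletion and treat with mitomycin C (25 µg/mL, 30 minutes, 37°C, three washes), though they can still make cytokines. Either way, include wells of presenting cells alone to measure background.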